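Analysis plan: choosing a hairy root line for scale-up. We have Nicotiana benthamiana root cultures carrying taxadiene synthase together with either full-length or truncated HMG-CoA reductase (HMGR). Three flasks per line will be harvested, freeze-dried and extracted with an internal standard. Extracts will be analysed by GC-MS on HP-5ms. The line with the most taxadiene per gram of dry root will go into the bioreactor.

Ranking by m/z 272 alone could select the wrong line. In this species, HMGR, particularly the truncated form, raises a host compound that nearly coelutes with taxadiene and also gives 272, 257, 122 and 107. Its abundance in cultured roots is uncertain, so we will include roots expressing each reductase without the synthase.

We will collect full scans and trace the compound's distinguishing ions, 218, 203, 175 and 147. Where it occurs, we will change the separation and integrate only resolved taxadiene. Lines whose peaks remain merged will stay unranked.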